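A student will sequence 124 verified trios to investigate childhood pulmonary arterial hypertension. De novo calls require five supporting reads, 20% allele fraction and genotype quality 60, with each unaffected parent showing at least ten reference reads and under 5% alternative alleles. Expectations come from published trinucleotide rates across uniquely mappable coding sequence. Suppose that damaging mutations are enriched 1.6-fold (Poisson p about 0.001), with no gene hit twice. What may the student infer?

A 1.6-fold enrichment at this P value implies, roughly, 55 damaging mutations observed against 35 expected. The question is whether anything other than disease could supply the extra 20.

False calls are one candidate, because the comparison is with a model that contains no sequencing errors. Damaging changes make up roughly a third of coding mutations, depending on the definition, so indiscriminate errors would have to add about 60 calls, or one for every two children. That is unlikely with verified parentage, five supporting reads, a 20% allele fraction and genotype quality of 60. Inherited variants should seldom slip through either, since a heterozygous parent yields ten reference reads and no alternative read only about once in a thousand times, and usual depths are higher. These filters also discard some true mutations, which works against enrichment.

The background model could instead be too low. However, trinucleotide rates predict aggregate coding counts reasonably well, and ordinary differences in calibration or parental age might shift expectation by roughly 10–20%. That would weaken the P value, but falls well short of explaining a 60% excess. Synonymous counts near expectation would be a useful check on both concerns, since either should raise those too.

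The absence of recurrence is no contradiction. Twenty contributing mutations spread across several hundred susceptible genes could readily all land in different ones, although a single dominant contributor becomes unlikely.

The student may therefore infer that damaging de novo mutations, as a class, probably contribute to childhood pulmonary arterial hypertension, through many genes. About three-eighths of those observed represent the excess, corresponding to roughly one child in six, with wide uncertainty. The result does not identify which mutations are causal or establish any individual gene, which would require recurrence in further patients or independent evidence.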